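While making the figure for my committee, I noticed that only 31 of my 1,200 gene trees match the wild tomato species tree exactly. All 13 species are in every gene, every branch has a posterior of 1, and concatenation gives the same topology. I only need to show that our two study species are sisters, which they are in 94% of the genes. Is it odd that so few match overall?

No, that's what you'd expect for wild tomatoes. They radiated recently and quickly, so incomplete lineage sorting is widespread, and introgression and weak signal in individual genes add more disagreement. An exact match requires all ten internal branches of an unrooted 13-species tree to agree. If each independently appeared in 70% of genes, only about 3% of trees would match, close to your figure.

The posteriors of 1 are consistent with this, because 1,200 genes can firmly identify the best-supported resolution even when many disagree.

Your sister pair is very well supported at 94%. For the committee, show the species tree with gene concordance factors on the branches (the --gcf option in IQ-TREE), highlight that pair, and note in the caption that concatenation agrees.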